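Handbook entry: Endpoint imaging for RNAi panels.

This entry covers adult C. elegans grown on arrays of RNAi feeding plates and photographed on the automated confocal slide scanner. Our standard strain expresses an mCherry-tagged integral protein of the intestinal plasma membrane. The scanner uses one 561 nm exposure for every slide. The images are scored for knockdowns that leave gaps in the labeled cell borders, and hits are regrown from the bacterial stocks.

The usual first attempt is to scan anesthetized worms and threshold away unwanted light. That fails because autofluorescent gut granules can be as bright as the borders, so the cutoff erases real signal too. Instead, fix briefly in 95°C water. Contrary to expectation, this leaves membrane-anchored fluorescent proteins largely intact while granule fluorescence almost disappears.

1. **Confirm that the reporter is suitable.** Anchors in plasma, nuclear or autophagic membranes generally hold. Cytoplasmic, peripheral membrane, intranuclear and mitochondrial labels fade or become disorganized, so scan those alive.
2. **Rinse day-one adults with S medium.** Leave them barely covered in a 1.7 ml polypropylene tube so that the hot water is not cooled. Withhold levamisole, which can cause fixation artifacts.
3. **Add approximately 1 ml of water at 95°C.** No chemical fixative is needed. Timing is not established, so first try a series from a few seconds to a minute, then apply the shortest effective time throughout the panel.
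4. **Cool without delay.** This ends the exposure consistently. Once the worms settle, replace the water with S medium.
5. **Mount on a grooved 10% agar pad.** The grooves align the nearly straight bodies. Trim the pad to leave room under the coverslip edge for a beeswax seal.
6. **Scan controls on the same day and settings.** Use tagged and untagged worms, each fixed and alive in 3 mM levamisole, because the evidence for this method is mainly visual.
7. **Calculate the leftover glow.** Divide the background-subtracted mean of fixed untagged intestines by that of live ones. The answer should be much less than one.
8. **Inspect tagged borders clear of granules.** A label can remain bright yet be rearranged, which would create false hits.
9. **Refrigerate spares at 4°C with sodium azide.** They remain usable for about six months.

Score lumen shape only in living worms, since heat rounds it. Apical-to-basolateral ratios also need live verification in matched optical sections.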